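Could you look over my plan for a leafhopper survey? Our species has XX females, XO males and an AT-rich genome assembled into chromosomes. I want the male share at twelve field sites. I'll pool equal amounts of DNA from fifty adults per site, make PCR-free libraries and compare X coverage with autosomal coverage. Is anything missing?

Add some adults that you have identified as female under the microscope. Two X copies don't guarantee full coverage: XX *Strongyloides ratti* larvae show roughly 70% of autosomal depth on the X in amplified Illumina libraries, probably through GC bias. The value comes from just one dataset, and laboratories disagree. Whether leafhoppers or PCR-free libraries behave similarly is unknown, so check even though you skip amplification.

1. Extract and sequence the females exactly as you will the survey pools.
2. Calculate their overall X:autosome depth ratio, b.
3. Repeat the comparison within bins of equal GC content. A gap that closes points to GC, while one that remains calls for a review of the mapping.
4. Calculate the overall ratio, R, for each site.

Should the females come out low, try 2(1 − R/b) as the male share. Its practical accuracy is unsettled, but with your equal DNA inputs the algebra holds as long as the bias affects both sexes alike. Should they come out near 1, report 2(1 − R).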